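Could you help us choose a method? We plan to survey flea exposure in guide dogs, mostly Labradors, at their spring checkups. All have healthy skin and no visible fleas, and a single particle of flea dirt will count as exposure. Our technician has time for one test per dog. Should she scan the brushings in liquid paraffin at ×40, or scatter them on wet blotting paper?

Your classification can turn on one small object in a heap of irrelevant ones. A search that requires someone to pick out that object can fail even under magnification, whereas a signal that spreads is probably harder to pass over. Here the object is a crumb of digested blood among scurf and grit. In oil it stays a crumb, but in water it bleeds into a halo. Slides alone would tend to understate exposure, mainly by missing lightly contaminated dogs.

Choose paper, which finds traces in dog brushings more often than microscopy does, although the evidence is limited and some extra positives may be false. Remove hair and any bloody crusts, scatter the debris on white blotting paper and add three drops of water. Let it dry for ten minutes, tap the back and look for reddish halos. Paper also misses some positives, so if you can find more time, halve the debris while dry, scan one half in paraffin and accept a positive from either test.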